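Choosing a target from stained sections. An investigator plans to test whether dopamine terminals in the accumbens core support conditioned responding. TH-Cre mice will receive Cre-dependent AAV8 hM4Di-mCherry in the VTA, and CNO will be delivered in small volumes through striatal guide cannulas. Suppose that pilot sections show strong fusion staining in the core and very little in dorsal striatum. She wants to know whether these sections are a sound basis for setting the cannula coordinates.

Rejecting the sections as an incomplete projection map would confuse two questions: where the neurons send axons, and where there is receptor for an infused drug to act on.

The first question matters when CNO is given systemically. The ligand then reaches the midbrain cell bodies and could reduce output even along axons that barely stain. Since hM4Di-mCherry can label less of the striatum than unfused mCherry, a claim of pathway specificity in that design calls for a matched reporter comparison.

This investigator will apply CNO through cannulas at the terminals. She needs a site containing receptor, and staining the receptor fusion identifies one directly. An unfused reporter might display additional axons, but it would not show whether they carry hM4Di, and so would not improve her choice.

The ordinary procedure applies. She should confirm labeled cell bodies in the VTA, align the striatal sections with an atlas, and set the coordinates so that the injector tips lie within the strongly stained part of the core.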